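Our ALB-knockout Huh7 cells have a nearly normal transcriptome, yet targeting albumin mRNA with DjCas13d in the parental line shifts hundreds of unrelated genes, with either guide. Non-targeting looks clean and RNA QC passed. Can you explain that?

The likeliest explanation is collateral RNA cleavage. Once Cas13d binds its target, it can cut bystander RNAs, and the effect grows with target abundance. Albumin is among the most abundant transcripts in Huh7, so it could activate a lot of enzyme. That explains why both guides do it, while the non-targeting guide and the knockout look clean. Despite its reputation for specificity, DjCas13d can push hundreds of genes up or down with such targets while leaving rRNA intact, so RNA QC still passes.

The best test is to put DjCas13d and the same guides into your knockout cells. First check that they lack the target RNA, because an indel knockout may still make enough to activate the enzyme. If the RNA is gone and the changes disappear, the effect is target-dependent. If they persist, suspect guide off-targets, although that is unlikely if both guides shift the same genes.

The other possibility is that acute albumin loss causes a response to which the knockout has adapted. Run an ALB siRNA alongside, with similar depletion and timing. A quiet transcriptome there points firmly to Cas13d, whereas the same signature suggests real biology.

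Meanwhile, compare the two guides' fold changes in your existing data. Look for stress response genes going up, the DjCas13d transcript falling, and nuclear-encoded mRNAs falling relative to mitochondrial transcripts, which are shielded from the enzyme. Next time, add ERCC spike-ins per cell number, because standard normalisation hides global RNA loss. Loss of signal from a co-expressed fluorescent reporter is a cheap way to screen conditions before sequencing, although a normal signal doesn't prove specificity.

To keep using Cas13d, move the same spacers to hfCas13d with its own direct repeat. Against abundant targets it tends to give similar knockdown with far fewer unrelated changes. That advantage doesn't hold in every system, and albumin is a severe test, so check it in your Huh7 cells by comparing reporter signal with targeting and non-targeting guides for each enzyme. Reducing expression with a low MOI or an inducible promoter and harvesting around 24 hours may help, but DjCas13d can distort the transcriptome even at low levels and weak knockdown. If your aim is simply to study albumin loss, I'd switch to siRNA or CRISPRi, and I wouldn't attribute these genes to albumin without that confirmation.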